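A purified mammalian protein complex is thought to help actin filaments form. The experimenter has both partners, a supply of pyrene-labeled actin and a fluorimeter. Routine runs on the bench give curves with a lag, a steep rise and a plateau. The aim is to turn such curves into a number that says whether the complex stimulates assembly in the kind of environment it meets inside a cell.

Most people would first add cellular amounts of salt to the room-temperature assay. To see why that can fail, consider what produces the slope.

Fluorescence tracks polymer, so the slope is approximately proportional to N(k₊C − k₋), where N is the concentration of growing ends, C is free monomer, and k₊ and k₋ are the addition and loss rate constants. A nucleator raises N. Salt screens the electrostatic binding it may need, while warmth and lower pH favor assembly, plausibly supplying more nuclei to stabilize. Adding only salt reproduces the cell's hindrance without its help.

It follows that all three variables must be set together. Use 37 °C, pH 7.0, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. The ionic strength, ½Σcz² over concentrations c and charges z, is about 110 mM. Adjust the pH warm, since Tris falls about 0.03 units per degree, or use MOPS adjusted likewise. Prewarm and verify the cuvette temperature.

Spontaneous assembly also accelerates, so pilot 1.5–2.5 µM actin and lower it until the lag is measurable. Then calculate R = maximum slope with protein / maximum slope of actin alone, under identical conditions, for each partner and the complex. Titrate one partner through low micromolar concentrations.

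An R near one could mean either suppression or inactive protein. Seeds test only actin, so distinguish these by repeating at 25 mM KCl, pH 7.8 and 20 °C. Two negatives point to preparation or activation: talin, for example, needs autoinhibition released, and vinculin needs both head-tail contacts disrupted. After a warm positive, raise KCl toward 150 mM to find the limit.

Because slopes combine filament number and growth, count filaments by TIRF and measure capping separately from about 100 pM spectrin-actin seeds. Repeat with profilin before inferring a cellular role.

Support is limited to constitutively active talin and vinculin up to 100 mM KCl, with temperature and pH effects unseparated. Other complexes may not recover.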